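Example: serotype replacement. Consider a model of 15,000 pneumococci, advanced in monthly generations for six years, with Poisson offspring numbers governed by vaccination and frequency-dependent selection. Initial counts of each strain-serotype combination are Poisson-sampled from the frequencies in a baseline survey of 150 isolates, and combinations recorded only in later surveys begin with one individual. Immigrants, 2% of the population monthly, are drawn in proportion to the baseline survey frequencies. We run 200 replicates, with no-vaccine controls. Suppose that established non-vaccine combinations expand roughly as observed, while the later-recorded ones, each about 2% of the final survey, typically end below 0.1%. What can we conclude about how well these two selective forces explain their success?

Reading a simulated trajectory as a test of selection works for common types, whose starting frequencies are well measured and whose numbers make chance extinction negligible. The later-recorded combinations have neither property.

A survey of 150 misses a type at 0.5% about half the time, and one at 1% about a fifth of the time. Those frequencies correspond to 75 and 150 model individuals. From there, reaching 2% takes only two- to fourfold growth, or roughly 1–2% a month. From one individual it takes 300-fold growth, or about 8% a month for 72 months. Moreover, with Poisson offspring, a single founder with a net advantage of 3% has only about a 6% chance of establishing. Seeding three or five would still leave most runs extinct, so the important gap is between a handful and the dozens that the survey allows.

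Immigration adds a second handicap. Because immigrants follow the baseline frequencies, these combinations receive none, so extinction is permanent. They are also diluted by 2% each month, which alone would reduce their expected frequency to roughly a quarter over six years. An established type at 2%, by contrast, receives six immigrants monthly. The later-recorded types therefore need a selective advantage of about 10% a month to reach the observed level on average. Replicates and no-vaccine controls all share these handicaps.

The shortfall consequently says little about whether vaccination and frequency-dependent selection explain their success, since it would be expected even if both forces favoured them substantially. The established types' agreement is consistent with the model, but does not settle this question. The simulations should be repeated with starting frequencies drawn from the range compatible with zero in 150, and with these combinations included among the immigrants, checking against no-vaccine and no-selection runs that immigration alone does not produce the rise. Only a persistent shortfall would suggest an additional advantage.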